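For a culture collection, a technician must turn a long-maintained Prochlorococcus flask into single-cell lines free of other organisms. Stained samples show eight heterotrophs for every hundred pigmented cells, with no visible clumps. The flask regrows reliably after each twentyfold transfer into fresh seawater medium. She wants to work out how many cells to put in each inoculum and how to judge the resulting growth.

Most people would first dilute to one cell per liquid well. However, if wells receive λ cells on average and each grows with probability p, only 1 − exp(−λp) turn green. Without heterotrophs, p is often tiny. Raising λ sacrifices clonality and shrinks the clean fraction, here exp(−0.08λ).

The solution is to raise p while holding λ near one. Live helpers can do this, so seed 0.3% agarose in Pro99, supplemented with 1 mM fresh sulfite and 6 mM bicarbonate, with 100,000 Alteromonas/mL. Helpers must remain separate, so cover the gel with a 0.2 µm filter that passes dissolved chemicals. Immediately deposit 10 µL drops at 125 cells/mml, meaning 125 cells per milliliter, which gives λ = 1.25 and about 90% initially clean spots. To keep contaminants from swimming and multiplying, dry every drop completely under sterile airflow before sealing.

After four to six weeks in the light, mean colonies per spot divided by λ estimates p. A value near one supports single founders, while a low value leaves their origin uncertain. Verify picks by broth culture and DNA staining. If only undiluted control spots grow, change helpers, although some strains may still fail.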